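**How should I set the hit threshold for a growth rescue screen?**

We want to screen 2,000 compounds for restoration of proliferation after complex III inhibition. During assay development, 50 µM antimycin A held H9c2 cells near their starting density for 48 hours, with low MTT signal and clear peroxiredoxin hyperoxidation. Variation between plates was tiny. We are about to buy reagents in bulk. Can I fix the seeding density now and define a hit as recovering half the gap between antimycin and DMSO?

**Best answer**

Data like yours usually come from dissolving one vial and using its aliquots for every development plate. Since antimycin is a mixed fermentation product, the gap you measure includes complex III inhibition plus anything else that preparation does at 50 µM. Other lots can leave H9c2 growth almost intact and still give the same hyperoxidation. Your bulk order could therefore erase the screening window, while the old stock could select compounds that counter an unrelated activity.

Establish that the window survives a change of lot before setting a threshold.

1. Save the development stock and assemble about three lots spanning two or more suppliers. Include the intended screening lot and log all lot numbers.
2. Put dilution series of all of them, plus DMSO, into each independent pilot. Check by oxygen consumption that inhibition lasts the full 48 hours.
3. Keep to one serum batch, then repeat with another.
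4. Count nuclei and label with EdU. Work out doublings as log2(final count/initial count), subtracting the DMSO value for each lot individually. Enlarged cells can mask losses in MTT. Add Annexin V/7-AAD to catch low-level death.
5. Run ATF4, CHOP and HO-1 for all lots on a shared blot. Be wary of a lot that induces them far more than the rest, though no pass mark has been validated.

Proceed as a complex III screen only if the lots agree on arrest where respiration is blocked, ideally backed by myxothiazol. If even one permits division during a continuous block, inhibition alone does not explain your window. Keep that result visible in your report.

Choose a density at which freely growing cells will not become overconfluent, and derive the threshold from the actual screening lot. Little is known about how often lots disagree or why, so your pilot has to settle it for your material.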